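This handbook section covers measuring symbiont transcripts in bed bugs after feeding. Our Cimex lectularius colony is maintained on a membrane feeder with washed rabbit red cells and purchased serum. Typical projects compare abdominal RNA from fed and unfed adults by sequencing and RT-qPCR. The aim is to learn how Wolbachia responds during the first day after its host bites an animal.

Include an unheated meal in every experiment meant to represent a bite, and match any heated meal to it. Purchased serum is often heat-inactivated, which disables components that could act in the gut. In mosquitoes, this can alter host expression and conceal a Wolbachia response. The evidence is narrow and does not cover bed bugs, so measure the effect here.

1. Confirm Wolbachia by PCR, since a missing symbiont cannot respond.
2. Obtain serum or plasma known to be unheated, and split each donor's supply. Heat half at 56°C for 30 minutes and keep half fresh or promptly frozen. This is the most important step, because separate lots would confound heating with donor.
3. Mix each half 1:1 with the same washed cells. Note the anticoagulant and run a hemolysis assay, because EDTA inhibits complement even without heat.
4. Run both meals alongside unfed controls, as bed bugs do not take sugar meals. Start with at least four pools of five abdomens per group, and let pilot variance set the final number.
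5. Sample at six hours and later, because responses may differ in timing.
6. Deplete ribosomal RNA, since poly(A) selection discards most bacterial messages. Divide symbiont reads by host-mapped reads and multiply by one million to adjust for depth.
7. Give confidence intervals for three contrasts. Unheated versus unfed approximates biting, unheated versus heated isolates heating, and heated versus unfed describes the processed diet.
8. Check independently by RT-qPCR, using 2^−ΔCt with ΔCt equal to groEL Ct minus a validated host reference Ct. DNA qPCR distinguishes more bacteria from more transcription.

If only heated serum was fed, say so in the conclusion, because vigorous feeding does not establish equivalence to blood. Do not attribute a difference between meals to complement without further tests, as heat changes other components too.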